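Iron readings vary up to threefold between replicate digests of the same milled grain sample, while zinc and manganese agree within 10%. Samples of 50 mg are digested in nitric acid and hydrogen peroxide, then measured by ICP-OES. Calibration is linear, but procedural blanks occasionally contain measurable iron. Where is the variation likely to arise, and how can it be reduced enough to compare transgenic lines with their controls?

Sporadic iron contamination is the likeliest source, given the blanks and the steady zinc and manganese. At 30 mg/kg, your sample holds only 1.5 µg of iron, so one speck matters.

1. Iron may enter during digestion from dust, vessels or caps. Soak plasticware overnight in 10% nitric acid, rinse with ultrapure water, and run an acid cleaning cycle in the vessels. Use trace-metal reagents and plastic spatulas, and shield tubes from rusty hood fittings.

2. The flour may contain steel or soil particles, which blanks cannot reveal. High chromium or nickel suggests steel, while aluminium or titanium suggests soil. Rinse and dry fresh grain, then mill in zirconia or agate.

3. Uneven sampling or incomplete digestion is less likely, since uneven bran would also shift manganese. Grind finely and check that digests are clear.

To locate it, run six blanks and six digests each of your flour and a certified reference flour. Scatter throughout implicates the procedure, while scatter only in your flour implicates the sample. Check that 238.204 and 259.940 nm readings agree.

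For the comparison, use 200 to 250 mg if your vessels allow, digest in triplicate, and randomise lines and controls across batches. Aim for replicate variation below 10%, and repeat batches with high blanks, because erratic contamination cannot be subtracted.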